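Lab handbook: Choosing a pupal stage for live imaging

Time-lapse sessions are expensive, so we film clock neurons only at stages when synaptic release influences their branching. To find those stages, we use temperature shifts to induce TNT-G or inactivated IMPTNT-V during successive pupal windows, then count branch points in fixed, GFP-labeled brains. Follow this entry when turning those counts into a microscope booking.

1. Give matched flies lacking either toxin transgene the same temperature shifts. This reporter-only baseline matters because IMPTNT-V may be weakly active and can change branching slightly.
2. Compare each toxin line with that baseline, then with the other, using confidence intervals. This exposes shared shifts that the toxin pair alone would conceal.
3. Keep a window under consideration if both lines depart from baseline, since their agreement could mask a subtle requirement for release.
4. Recheck each new cell type, because evidence is scant and no standard correction exists.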